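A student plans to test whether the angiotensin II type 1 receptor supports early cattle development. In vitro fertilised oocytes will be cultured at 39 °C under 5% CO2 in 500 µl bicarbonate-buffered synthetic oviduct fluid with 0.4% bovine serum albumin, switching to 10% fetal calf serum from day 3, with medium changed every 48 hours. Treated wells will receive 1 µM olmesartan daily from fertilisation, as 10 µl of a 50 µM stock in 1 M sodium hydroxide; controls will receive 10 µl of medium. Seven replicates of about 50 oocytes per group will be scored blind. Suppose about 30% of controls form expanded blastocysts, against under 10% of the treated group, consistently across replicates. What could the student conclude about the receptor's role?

I'll first work out what each dose delivers. Adding 10 µl to 500 µl gives the intended 1 µM olmesartan, but also about 20 mM sodium hydroxide, which the controls never receive. Synthetic oviduct fluid contains roughly 25 mM bicarbonate, so one dose converts most of that to carbonate. Albumin or serum adds little buffering, and I estimate the pH would jump to around 10.

Would the incubator rescue this? Carbon dioxide must diffuse into the well, which takes roughly tens of minutes to hours, whereas alkaline injury can begin within minutes. The first exposure also coincides with fertilisation, and the shock recurs daily.

Even after equilibration, the added base remains as sodium bicarbonate. Bicarbonate rises to about 45 mM after one dose and 65 mM after the second, leaving the pH roughly 0.25 to 0.4 units high. Osmolality climbs by roughly 30 to 40 mOsm per dose until the medium is changed. These stresses could easily explain the whole fall from 30% to under 10%, and would do so consistently across replicates.

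I would conclude nothing about the receptor from this result. The dosing solution impairs development, most likely through its alkali. The student should repeat the experiment with a 1 mM stock in DMSO diluted into equilibrated medium, giving 0.1% solvent in both groups, and confirm matching pH and osmolality. Hydroxide-only wells would show whether the original vehicle reproduces the loss.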